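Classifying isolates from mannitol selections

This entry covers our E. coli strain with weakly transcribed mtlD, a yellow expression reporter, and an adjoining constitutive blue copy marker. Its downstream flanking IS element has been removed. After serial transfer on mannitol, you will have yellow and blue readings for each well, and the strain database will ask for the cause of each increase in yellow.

1. Measure mtlD copies directly, even when blue is unchanged. Duplications arise without the IS element, can beat promoter mutations, and remain beneficial when they exclude blue. Use a bright and an ancestral-looking colony per well, minimizing unselected growth because arrays shrink. Run qPCR against a distant single-copy locus.
2. Calculate copies as 2^(−ΔΔCt), which assumes efficiencies near 100%. ΔΔCt is the isolate's mtlD-minus-reference Ct less the ancestor's. Include ancestral replicates so that noise isn't called a gain.
3. Sequence the same isolates' promoters, because both changes can coexist.
4. Divide the background-corrected fold rise in yellow by copies, taking readings in nonselective medium to avoid growth artifacts. Enter "amplification" for extra copies with a value near one. Clearly higher values suggest a further mutation.
5. Enter "unassigned" for single-copy isolates with ancestral promoters, since the cause may lie further upstream or act in trans.
6. Reconstruct promoter mutations in the ancestor to show causation. Sequence junctions to establish amplification boundaries, which the other assays only imply.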